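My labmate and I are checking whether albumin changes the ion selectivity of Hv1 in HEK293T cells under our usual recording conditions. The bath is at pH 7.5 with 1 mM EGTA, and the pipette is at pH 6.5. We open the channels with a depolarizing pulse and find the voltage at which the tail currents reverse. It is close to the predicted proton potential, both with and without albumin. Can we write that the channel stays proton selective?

Yes, you can, for the conditions you used. External EGTA causes trouble when the question is whether a protein makes Hv1 easier to open. It shifts activation toward negative voltages by itself and can leave albumin no further effect on gating.

You are measuring the reversal potential, however. That depends on which ions pass through open channels and on their gradients. Moving the activation curve changes how many channels contribute to a tail, but leaves the voltage at which their current reverses alone. Your bath can stay as it is.

Finish the analysis in the normal way. Subtract leak, correct for the liquid junction potential, plot tail amplitude against voltage and interpolate the zero crossing. Compare it with the Nernst value, E = (2.303RT/F) × (pH inside − pH outside), which is about −58 mV for your solutions at room temperature. Keep the opening pulse short enough to avoid depleting internal protons. Then report the paired values with their uncertainty, list the bath composition, and state that you detected no change in selectivity.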